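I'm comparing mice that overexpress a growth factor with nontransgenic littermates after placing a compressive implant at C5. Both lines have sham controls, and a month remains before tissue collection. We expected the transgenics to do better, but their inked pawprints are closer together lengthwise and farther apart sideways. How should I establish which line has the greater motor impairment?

Your transgenics may really move better but hurt more, with protective stepping reversing the apparent order. Add von Frey counts and tail flick latencies to every remaining pawprint session. In the closing week, time swims, where the paws carry little load, and run an accelerating rotarod. Avoid earlier rod practice, which might be rehabilitative. Let these two tasks, compared with each line's shams, decide impairment. Worse scores support weakness, while better scores with heightened sensitivity suggest guarding. Since that mechanism is not firmly established, collect prints again under pain relief that does not sedate.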